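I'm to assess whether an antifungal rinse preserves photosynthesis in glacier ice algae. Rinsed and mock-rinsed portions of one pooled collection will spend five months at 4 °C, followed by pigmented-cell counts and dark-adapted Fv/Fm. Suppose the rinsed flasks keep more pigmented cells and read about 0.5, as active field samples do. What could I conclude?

Unequal starting material is the obvious objection, but pooling deals with it.

Both my readouts show that equipment is present, while my claim is that it works. Whenever working requires further steps, that substitution exaggerates protection. I'm reminded of gene repair, where an independently driven reporter can mark plenty of cells that make almost no corrective protein.

Colour and Fv/Fm would be my reporter, and electron flow the protein. I could credit the rinse with saving a function that every flask had lost.

Long-incubated ice algae can stay pigmented, or read 0.5, without measurable electron transport. So I'll add rapid light curves, nine 20-second steps reaching saturation for fresh cells, initially and at each sampling. I'll compare photophysiology only where transport is measurable. Without curves, I could report better pigment retention and persistent variable fluorescence, but not active photosynthesis.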